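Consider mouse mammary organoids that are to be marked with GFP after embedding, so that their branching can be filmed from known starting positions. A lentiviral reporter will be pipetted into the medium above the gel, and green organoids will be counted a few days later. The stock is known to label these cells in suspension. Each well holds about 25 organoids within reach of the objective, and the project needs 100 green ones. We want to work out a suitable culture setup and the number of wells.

An organoid turns green only if vector reaches it and its cells then take up and express the reporter. The positive fraction is therefore roughly p = a × s, where a represents access through the gel and s represents success given access. Suspension labeling shows that s is adequate, but says nothing about a.

In set Matrigel, a is close to zero, so even highly susceptible cells stay dark. One might assign the same value to Matrigel containing alginate microgels, reasoning that Matrigel fills the gaps and bulk alginate has a tight mesh. That assumes the ingredients behave in the mixture as they do in conventional gels, and it can underestimate yield more than tenfold. With dilute microgels at 1:1, p can approach 0.9. Large pores or weak protein binding might explain this, but neither is established. Access must be measured in the composite itself, which leads to these steps.

1. Combine 0.5 wt% alginate with 0.1 wt% calcium carbonate, drip in acetic acid at 1:500, and stir overnight at 1,000 rpm.
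2. Blend for one minute, strain at 100 µm, and centrifuge at 20,000g for 20 minutes. Neutralize and equilibrate over two overnight medium exchanges, then repellet.
3. Mix the packed slurry 1:1 with Matrigel at 4 °C. Place organoids at a uniform shallow depth and set for 5–10 minutes at 37 °C.
4. Apply vector from above at several doses and exposure times. Include pure Matrigel to show the barrier, suspension transduction to check s, and vector-free wells to define background.
5. After a few days, record p and the share of green cells per organoid across depths.

Since W wells of n organoids yield Wnp positives, obtaining N requires W = N/(np). Here, 100/(25 × 0.8) gives five wells. The value 0.8 is borrowed from human breast cancer organoids with one reporter, so replace it with your mouse measurement.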